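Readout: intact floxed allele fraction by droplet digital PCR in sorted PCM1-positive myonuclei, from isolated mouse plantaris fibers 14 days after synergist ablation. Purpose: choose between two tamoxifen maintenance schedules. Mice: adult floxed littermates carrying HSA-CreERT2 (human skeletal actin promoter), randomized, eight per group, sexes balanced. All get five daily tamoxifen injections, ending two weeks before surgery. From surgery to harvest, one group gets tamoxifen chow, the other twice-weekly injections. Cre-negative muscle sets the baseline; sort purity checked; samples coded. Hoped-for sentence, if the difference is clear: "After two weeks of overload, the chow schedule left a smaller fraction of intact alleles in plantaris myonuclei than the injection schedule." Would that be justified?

I start with where intact alleles would come from. HSA-CreERT2 acts in fibers and essentially spares satellite cells, so overload will bring in unrecombined nuclei through fusion. That would undermine a design relying on the initial five injections alone. Here, though, tamoxifen continues from surgery to harvest, and newly fused nuclei become exposed to the fiber's CreERT2. How well each schedule keeps up with them is part of what is being compared.

Could the schedules also change how many nuclei arrive? Mice often eat less on tamoxifen chow, especially after surgery, which might reduce growth and fusion. Chow could then leave fewer intact alleles without recombining them more efficiently. But the sentence claims only that a smaller fraction remained, and that holds by either route. Similarly, nuclei fusing after the last injection might remain intact at harvest, but gaps between doses are a real property of that schedule, and the sentence names its time point.

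Next I wonder whether the nuclei counted are really myonuclei. Overloaded muscle fills with inflammatory and stromal cells carrying intact alleles, and unequal contamination could mimic a schedule effect. Isolating fibers removes most of those cells, PCM1 sorting selects against the remainder, and purity has been checked. That deals with the main way the sentence could be literally false.

Could the groups have differed beforehand? They are randomized, sex-balanced littermates with identical induction, so starting recombination and any lingering tamoxifen should differ only by chance. Cre-negative muscle defines the fully intact signal, and coding protects the droplet calls. Eight mice per group might miss a small effect, but the sentence is conditional on a clear one.

I find nothing that separates the claim from the measurement. If the difference is clear and in that direction, the sentence is justified as written, and I would go ahead as planned.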